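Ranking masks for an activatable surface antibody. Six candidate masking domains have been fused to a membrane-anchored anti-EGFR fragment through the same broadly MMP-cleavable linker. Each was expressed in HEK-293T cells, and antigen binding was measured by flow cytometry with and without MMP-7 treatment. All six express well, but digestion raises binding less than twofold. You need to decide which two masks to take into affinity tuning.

**Likely cause.** The ranking may reflect cutting during expression. HEK-293T makes MMP-2, -11, -15, -16 and -17 and can activate such constructs almost fully, so good masks resemble poor ones.

**Test.** Rebuild each candidate with a length-matched 3C linker. If only the MMP version binds undigested, suspect the host. If both bind, the mask is weak. Run this test first, because findings differ between laboratories.

**Remedy.** Repeat the screen in a sequence-verified clone lacking all five genes, after confirming that it produces unmasked fragment normally. Making one with Cas9 takes several weeks or more. Meanwhile, you can apply marimastat from transfection at the lowest nontoxic dose where background plateaus, washing it out just before a short digestion. Expect residual binding, and treat that ranking as provisional.

**Selection.** Normalize binding to expression and calculate leak as (undigested − mock)/(unmasked − mock). Evidence for the knockout is limited, so confirm that each candidate matches its 3C partner. Advance the two least leaky masks that regain roughly unmasked binding after digestion.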